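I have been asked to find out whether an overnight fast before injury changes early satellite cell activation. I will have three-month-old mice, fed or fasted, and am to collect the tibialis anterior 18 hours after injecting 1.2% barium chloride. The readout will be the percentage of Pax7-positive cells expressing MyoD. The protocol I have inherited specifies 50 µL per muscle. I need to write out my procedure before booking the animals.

My percentage depends on which cells are there to be counted, so I should start with the injection. At 18 hours, 50 µL leaves far fewer detectable satellite cells than 10 µL. I could get a tidy percentage from that remnant and never notice how much was missing. The protocol's success at later stages does not help me, because proliferation is similar with both volumes by day four.

The extra loss might come from the fluid or from having five times the barium. Going down to 10 µL reduces both and keeps more cells either way, so that is my main change.

First, I will prepare 1.2% barium chloride in sterile demineralised water and inject 10 µL per muscle. The size of the loss varies with operator and delivery, so I will do all the injections myself, in the same way.

Second, I will include uninjured controls for both the fed and fasted groups. I expect even this injection to take away about half the count, and I need baselines to see that.

Third, I will collect at 18 hours and cut sections at several levels, since so little fluid can leave parts of the muscle untouched. If practice injections show poor coverage, I will try to improve my needle placement before considering more volume.

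Fourth, I will mark damaged and spared regions and score Pax7 and MyoD in each separately. Spared regions contribute cells that may not be activated. If I pooled them, a difference in coverage could pass for an effect of fasting.

Fifth, I will tabulate absolute counts and Pax7-positive cells per fibre beside the MyoD percentages, and word the conclusion as applying to the cells that remain detectable.

I am changing the protocol to 10 µL and comparing fed with fasted mice within the damaged regions.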